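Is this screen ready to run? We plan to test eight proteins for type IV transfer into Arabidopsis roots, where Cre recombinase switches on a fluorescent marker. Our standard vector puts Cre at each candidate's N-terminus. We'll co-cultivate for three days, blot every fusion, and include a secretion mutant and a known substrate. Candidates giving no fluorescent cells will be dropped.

Best answer: Look at what gets a candidate dropped, which is the performance of one fusion. Hanging something on a molecule changes the surfaces it offers to its partners. Even a modest capture tag on an RNA-binding probe can obscure the true target, probably because it or its linker grabs other RNAs.

Your attachment is a whole enzyme, and the likelier trouble is obstruction. If Cre interferes with a candidate's recognition or folding, you'll get dark roots and throw away a substrate. Your known substrate only vouches for its own fusion.

I'd add to the plan first. In macrophage assays with the cAMP reporter CyaA, some type IV substrates transfer efficiently only when tagged at the C-terminus, contrary to the usual signal rule, and domain relatives can disagree. For Cre that's only a suspicion, so test it: make all eight candidate–Cre fusions on the same backbone, and run both sets in wild type and mutant. Keep anything with reproducible, secretion-dependent transfer either way, and treat a well-expressed negative in one orientation as unresolved.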